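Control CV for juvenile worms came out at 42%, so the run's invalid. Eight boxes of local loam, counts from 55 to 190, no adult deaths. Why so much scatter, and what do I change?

My best bet is that the boxes differed in moisture or soil structure. Natural loam wets and packs unevenly, and cocoon production suffers well before adults die. The usual 40 to 60% of water holding capacity can also leave loam too dry, because its fine pores hold water tightly. Start near 70% and adjust with a tensiometer to the suction of artificial soil, about −40 hPa (pF 1.6). Sieve and mix the whole batch while slightly moist, fill loosely, then add the remaining water to each box, since stirring wet soil compacts it. Let the boxes stand for two days. Restore box weights and rerandomise positions weekly.

Next comes uneven recovery, since hatchlings are easily missed in dark soil. Stand the boxes in a water bath rising from 40 to 60 °C, collect the juveniles as they surface, then check the soil by hand.

The third candidate is uneven adults or feeding. Use fully clitellate worms of similar age, acclimatise them to the loam for a week, balance starting weights across boxes, and weigh out the food.

To tell these apart, recount the two lowest and two highest boxes if you still have them, and measure their moisture. Many extra juveniles in the low boxes point to recovery, while many unhatched cocoons suggest delayed development, often from cool or dry conditions. Also plot counts against shelf position and adult weight change.

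Include artificial soil controls next time. If only the loam exceeds 30%, switch to a standard natural soil such as LUFA 2.2. Extra replicates won't lower the underlying CV.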